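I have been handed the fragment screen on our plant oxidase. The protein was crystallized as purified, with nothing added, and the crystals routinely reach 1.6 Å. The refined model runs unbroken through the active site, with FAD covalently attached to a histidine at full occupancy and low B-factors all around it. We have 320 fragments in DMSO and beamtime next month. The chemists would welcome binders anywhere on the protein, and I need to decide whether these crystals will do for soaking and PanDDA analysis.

The events in a screen like this arise from comparing each crystal's density with the average over many crystals. Anything that departs locally gets flagged, whether it is a fragment or a piece of protein that has moved. That becomes a problem when an enzyme is crystallized without its cofactor. The loops that would grip the cofactor can differ from crystal to crystal and bury the ligands in false events, however good the resolution. In that case I would regrow the crystals with saturating cofactor, unless we wanted the cofactor pocket itself.

Nothing was added to this protein, but it brings its own FAD. The flavin is covalently attached, fully occupied and surrounded by ordered residues. These are already holo crystals, and the cofactor cannot wash out during a soak. Extra FAD would have no site to fill, so I will use the crystals we have.

First, I will grow more under the same conditions, keeping substrates and inhibitors out so that their pockets stay available.

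Second, I will test solvent tolerance with mock soaks, starting at 10% DMSO for 24 hours and reducing the concentration or time if diffraction suffers.

Third, I will collect about 40 solvent-only datasets and a few fragment soaks as the ordinary pilot. I will complete the ground-state model, including any partly ordered terminus, and check that PanDDA gives a quiet background.

Fourth, I will soak the library, at 100 mM fragment where solubility and the crystals allow, and process every dataset in the same way.

Finally, I will inspect the event maps and build the convincing ligands. Leftover density beside them deserves a look, because a fragment can stabilize a real alternative conformation. I will mark weak hits that rest mainly on event maps, and tell the chemists that inhibition needs its own assay.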